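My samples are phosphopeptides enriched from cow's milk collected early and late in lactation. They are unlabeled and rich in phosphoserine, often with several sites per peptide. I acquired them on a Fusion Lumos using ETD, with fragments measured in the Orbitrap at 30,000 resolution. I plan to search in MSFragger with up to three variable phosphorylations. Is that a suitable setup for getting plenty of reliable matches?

Yes, it is. Variable phosphorylation loses matches when HCD at a normalized collision energy of around 35 or higher knocks most phosphates off, and such data are best searched with labile mass offsets alone. You used ETD, which largely leaves phosphate attached, so your fragments should have the masses that a conventional search predicts.

Go ahead with variable 79.96633 on S, T and Y, allowing three per peptide and scoring c and z ions. Filter to a 1% false discovery rate and localize the sites as you normally would.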